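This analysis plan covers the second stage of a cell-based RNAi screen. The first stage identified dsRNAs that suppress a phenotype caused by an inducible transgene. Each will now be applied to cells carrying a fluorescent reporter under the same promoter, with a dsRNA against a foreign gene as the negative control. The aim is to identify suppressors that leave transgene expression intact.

We will validate the control before scoring any hit. A foreign-gene dsRNA can silence a host gene through a short match and lower the reporter, so hits that resemble it may also be lowering expression. Replication cannot expose this shared error. With a control at a fraction c of the neutral signal and a tolerated drop t, true losses up to 1 − c(1 − t) pass. For example, c = 0.75 would stretch a 20% tolerance to 40%. Evidence on the frequency and size of this bias is sparse, so we will measure it.

1. We will search both control strands for 19-nucleotide matches to the host transcriptome, preferring a control with none because its error enters every comparison.

2. Every plate will carry untreated wells and a second, unrelated control dsRNA, all induced identically. This is the decisive comparison.

3. We will estimate each control's ratio to untreated cells, with confidence intervals from independent experiments. We will record per-cell intensity alongside percent positive, which can conceal partial losses.

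4. Agreement well within tolerance will require no correction. If both controls are equally low, we will suspect a general dsRNA effect and retain dose-matched controls as the baseline. If only one is low, we will replace it.

5. Ratios already calculated against a biased control will be provisionally multiplied by c. Retained hits will be retested against a validated control in both the reporter and phenotype lines, since an off-target can affect both.

6. We will titrate the inducer to find how much expression loss alone changes the phenotype, and set t below that. Hits will be confirmed with non-overlapping dsRNAs and ranked by remaining expression change.

7. Final calls must hold against either clean control. Until validation, we will describe hits only as indistinguishable from that particular dsRNA, whose neutrality is untested.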